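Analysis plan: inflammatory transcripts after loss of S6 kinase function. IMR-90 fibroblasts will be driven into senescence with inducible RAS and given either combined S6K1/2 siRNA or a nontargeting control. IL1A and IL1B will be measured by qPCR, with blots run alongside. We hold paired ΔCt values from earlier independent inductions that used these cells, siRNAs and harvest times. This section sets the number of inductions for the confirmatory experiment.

The natural first move is to take the effect size from the earlier knockdowns, and we will do so. That move misleads when depletion data are used to size a test of LY2584702, which suppresses phospho-S6 yet lowers these transcripts only slightly. Our earlier and planned experiments use the same siRNAs and endpoints, so the estimate applies directly.

For each gene, δ will be the mean paired ΔCt difference between knockdown and control, and s will be the standard deviation of those differences. We will calculate 9.5(s/δ)² + 3 pairs, round up and adopt the larger of the two answers. This gives about 80% power at two-sided α = 0.025 per gene.

Each new induction will be split between the two siRNA treatments, and technical wells will be averaged. We will verify depletion by blotting for S6K1 and S6K2 themselves. Each gene will be analyzed with a paired t test, and its reduction will be reported as 1 − 2^(−d), where d is the new mean difference, with a 97.5% confidence interval.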